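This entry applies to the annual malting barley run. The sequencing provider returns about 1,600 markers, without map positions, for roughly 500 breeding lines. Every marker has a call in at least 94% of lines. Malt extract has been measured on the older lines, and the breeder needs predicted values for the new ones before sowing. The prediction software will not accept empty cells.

1. **Check missingness per marker, then fill these gaps with marker means.** No marker lacks more than 6% of its calls, comfortably inside the range, up to about 20%, where means generally suffice. The choice of imputer matters when something like half or more of the calls are absent. Means then pull lines strongly toward the average, and random forest can improve trait prediction even with a recovery R² near zero, so imputers must be compared by cross-validating the trait. Here the observed calls already carry nearly all the relationship information.
2. **Calculate each mean from old and new lines together, and do not round it.** Divide the sum of observed dosages by the number of called lines. This treats both groups alike.
3. **Fit GBLUP and cross-validate malt extract as usual.** Inspect accuracy within breeding groups too, since differences between groups can flatter the overall figure.
4. **Refit on all measured lines and send the predictions.** A lengthy imputation run is unlikely to improve them.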